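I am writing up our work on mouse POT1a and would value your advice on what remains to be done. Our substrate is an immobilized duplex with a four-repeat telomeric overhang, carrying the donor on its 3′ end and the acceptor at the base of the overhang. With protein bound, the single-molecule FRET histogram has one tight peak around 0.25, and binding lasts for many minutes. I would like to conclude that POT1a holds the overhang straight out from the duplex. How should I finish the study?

Make two more constructs, with the acceptor roughly four and eight base pairs into the duplex, and run them beside your original under identical conditions. Keep the donor at the tip.

Your low peak shows only that the tip is usually far from one spot. It could be looping toward another. Efficiency follows E = 1/[1 + (r/R0)^6], where r is dye separation and R0 is the Förster radius. With R0 near 5.4 nm, just 2 nm separates 0.4 from 0.9. Moving the acceptor four or five base pairs shifts it about 1.5 nm and nearly halfway around the helix, so excursions can grow dramatically. Long-lived binding does not rule out such motion.

Next, measure bare DNA and the bound baseline for each construct, since both depend on placement.

Record at 100 ms per frame or faster and examine hundreds of individual traces. Spikes may last under a second and appear in only a minority of molecules, leaving the histogram almost unchanged.

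Report the dynamic fraction at each position, then compare distributions from the dynamic traces. The position reaching the highest FRET roughly marks the closest approach, although dye orientation and environment make distances approximate. Take kinetics from the position with the widest reproducible range, which need not be the deepest.

Then confirm that the bound complex is what moves. Excursions should persist after free protein is washed out and be independent of its concentration, and binding should withstand competitor DNA. Values above those of folded bare DNA argue against simple refolding. Labeled protein offers a further check.

Evidence for this effect comes from one system in vitro, so your complex may really be extended, and the comparison will test that. For now, write that no close approach between the labeled sites was detected at your time resolution and that looping elsewhere remains possible.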